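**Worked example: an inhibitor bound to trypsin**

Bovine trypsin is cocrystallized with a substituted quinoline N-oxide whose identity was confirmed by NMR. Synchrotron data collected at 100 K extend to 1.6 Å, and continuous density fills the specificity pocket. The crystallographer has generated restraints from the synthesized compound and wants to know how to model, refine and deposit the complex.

A quick fit could put the oxygen on the wrong atom. It can migrate to carbon, likeliest forming the 2-quinolone, whatever the stock's purity. Irradiation is suspected, on scant evidence. Before building, calculate a difference map with the pocket empty of ligand and water. Orient the rings, exclude a flip, and seek oxygen density beside both nitrogen and the neighboring carbons. Deposit the species observed, with its own restraints and chemical definition, and record the compound added. If the density cannot decide, keep the N-oxide and say so.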